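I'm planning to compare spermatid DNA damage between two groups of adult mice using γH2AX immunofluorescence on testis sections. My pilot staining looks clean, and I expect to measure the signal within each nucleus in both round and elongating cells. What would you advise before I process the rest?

A spermatid's acrosome sits so tightly against its nucleus that a nuclear outline can capture light from both. Anti-γH2AX might bind that structure, although this remains unverified and laboratories report conflicting observations. Primary omission and sex-body staining would both miss it.

Add an acrosome marker and examine confocal planes from normal testis at every stage. Only where the two signals coincide should you subtract the acrosome, plus a margin for blur, from the DAPI region. Compare elongating cells step for step, because they carry genuine γH2AX around steps 9–12.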